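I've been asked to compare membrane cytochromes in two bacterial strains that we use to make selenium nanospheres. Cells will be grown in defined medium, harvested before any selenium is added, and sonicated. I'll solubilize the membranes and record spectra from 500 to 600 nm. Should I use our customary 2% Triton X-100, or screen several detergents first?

Triton's strong ultraviolet absorbance won't matter at these visible wavelengths.

Adding detergent to material from a nanoparticle producer does give me pause, because even slight disturbance of a particle's coating can bring on clumping, which would change light scattering in the cuvette. Triton can clump bacterial selenium spheres more than boiling 10% SDS while taking off less of their lipid-rich cap, and SDS doesn't dependably preserve size either. Reports are mixed, so with particles present I'd check cap composition and aggregation separately.

But all that requires particles, and these cells will have had no selenium from which to make them. There will be no cap to disturb, so this gives me no reason for a screen. I'll solubilize both strains in the customary Triton, clear the extracts and record the spectra.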